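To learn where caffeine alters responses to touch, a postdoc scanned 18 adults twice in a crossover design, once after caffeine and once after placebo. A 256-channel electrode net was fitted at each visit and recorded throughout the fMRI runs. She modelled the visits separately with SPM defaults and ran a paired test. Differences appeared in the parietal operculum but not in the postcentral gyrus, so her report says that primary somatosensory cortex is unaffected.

The report needs to show that the postcentral gyrus entered the paired test. EEG equipment can lower image brightness locally, probably through its cables. SPM retains a voxel only when it stays above 80% of the global mean in all volumes, and the paired test uses only voxels retained at all 36 visits. Pairing offers no protection, since one dark patch on one day can erase the region.

The essential job is to view all 36 masks and the group mask over the anatomy and tabulate the proportion of the gyrus in each. She should then examine each visit's mean functional image, asking whether dark areas coincide with gaps and with the path of the leads. If brightness and coverage are intact, no correction is needed.

If tissue was excluded despite having signal, she should proceed as follows.

1. Compute the mean, M, of each visit's spatially normalised, smoothed volumes. Visits need separate means because the net was refitted.
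2. Average these means to form G.
3. Calculate C = G / M at each voxel, leaving out those where M is almost zero.
4. Multiply all smoothed volumes from a visit by its C.
5. Estimate the visit models and the paired test again.
6. Verify that the gyrus is now covered. Dimming present at every visit is also present in G, so she may need to reduce the intensity threshold and provide an explicit brain mask.

The evidence for this repair is limited and does not show that it beats changing the mask. She should regress the regional estimates on attenuation, 1 − M / G. A slope would suggest continuing contamination, while its absence in 18 people is only mildly comforting.

Noise is multiplied along with signal, so she should also examine temporal signal-to-noise in both hemispheres and both conditions. If the gyrus has no usable signal, the report should say that caffeine's effect there could not be assessed.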